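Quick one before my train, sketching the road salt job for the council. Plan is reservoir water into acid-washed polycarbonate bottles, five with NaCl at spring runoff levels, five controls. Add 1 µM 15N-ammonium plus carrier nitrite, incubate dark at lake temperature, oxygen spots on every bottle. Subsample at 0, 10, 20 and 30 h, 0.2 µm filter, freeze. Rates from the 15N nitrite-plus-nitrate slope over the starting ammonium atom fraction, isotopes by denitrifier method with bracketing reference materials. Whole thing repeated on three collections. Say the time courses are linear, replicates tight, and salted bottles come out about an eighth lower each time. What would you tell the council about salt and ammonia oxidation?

I first want to know whether anything besides slower oxidation could lower those slopes by an eighth. The spots would reveal oxygen shortage, darkness limits algal uptake, and measuring nitrite plus nitrate captures label that gets oxidized further. Salt can displace ammonium from particles, but there should be too little sediment to matter unless the water is very turbid.

The calculation worries me more, because it assumes the ammonium pool keeps its starting label fraction. Freshwater plankton given a sudden dose of salt may leak or excrete nitrogen, diluting the tracer only in the treated bottles. As a rough illustration, an extra 0.3 µM of unlabelled ammonium in a 2 µM pool would lower the slope by an eighth with oxidation unchanged. Gradual dilution might bend the time course, but an early pulse would leave it straight and could recur in every collection.

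Then there is the freezer. Freezing filtrate is routine for well-buffered seawater, but soft reservoir water can shift sharply in pH as ice forms, and nitrite in acidic pockets can react or escape. Much of your labelled product will sit in the carrier nitrite, and NaCl changes the brine around it. Unequal proportional losses would also give tight, straight lines, and bracketing references would miss them because they were never frozen in your water. I am unsure which way that bias would run.

I would tell the council that runoff-level salt may modestly slow ammonia oxidation over about a day, but hold back the figure pending two checks. Measure the ammonium atom fraction through the incubation in both treatments and recalculate with it. Also carry a labelled nitrite spike through freezing and analysis in salted and unsalted filtrate. If the gap survives both, I would be fairly confident of short-term inhibition. Until then, there is a real risk that the method produced it.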